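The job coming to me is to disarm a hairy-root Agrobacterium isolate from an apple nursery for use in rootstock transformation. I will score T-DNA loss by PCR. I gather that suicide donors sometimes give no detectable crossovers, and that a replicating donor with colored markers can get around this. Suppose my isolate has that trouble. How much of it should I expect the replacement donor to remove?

I cannot assign it a fraction. The failure and the rescue are known for the Chry5 T-DNA, where switching can make the difference between having a deletion and having none. That does not give me a success rate for my isolate, and the method has not been shown to beat an optimized suicide donor. Ordinary exchange works for the K599 T-DNA, so I may not need it at all.

What matters most is identifying the problem. I will compare selective plates after giving cells no DNA, the suicide donor, or a replicating plasmid with identical resistance, and run junction PCR on donor colonies. Background growth needs a new marker, a weak replicating control needs better delivery, and true integrants need only the usual counterselection. If both controls behave and integrants are absent, stronger counterselection is pointless, and I will try the following.

1. I assemble a border-free pVS1 backbone with sacB and a red chromoprotein.
2. I add 1-kb arms from beyond the outermost T-DNA borders, surrounding a spectinomycin resistance and GFP cassette bounded by directly repeated FRT sites.
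3. I establish that the isolate is spectinomycin-sensitive, electroporate, and select for three days at 28°C on 100 µg/mL.
4. I culture about eight transformants individually overnight without antibiotics, then plate on M9 with spectinomycin and 10% sucrose.
5. Once color develops, I restreak green colonies lacking red, since sucrose survival alone cannot establish backbone loss.
6. I verify replacement with primers outside both arms.
7. I excise the cassette using an unstable Flp plasmid, accepting one FRT scar, and confirm by PCR and loss of green. After antibiotic-free growth, I verify loss of that plasmid.
8. I sequence the genome, check that hairy roots form with the parent but not the mutant, and test reporter delivery separately.

I will budget for this as my best next attempt after good controls and no integrants, without promising a yield.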